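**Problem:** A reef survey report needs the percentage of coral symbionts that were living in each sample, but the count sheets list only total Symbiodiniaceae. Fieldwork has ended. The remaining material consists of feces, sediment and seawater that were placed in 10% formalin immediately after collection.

**Remedy:** Recount the preserved material with trypan blue. Fixation may seem to rule out a viability stain, yet these algae reportedly go on excluding the dye if they were living when the formalin was added. Sorting them into whole and broken cells is likely to give too high a percentage, as death need not change their shape.

Disperse clumps for about five seconds with fumes contained, and filter through 120 µm followed by 20 µm mesh. Bring an aliquot of filtrate to 0.16% dye and time five minutes. Across eight hemocytometer counts, tally golden-brown symbionts as living at preservation and blue ones as previously dead. Report brown cells as a percentage of both tallies combined.

**Verification:** The method rests on little published evidence. Run fixed healthy cells, fixed heat-killed cells and known blends in parallel, ideally after equal storage.

**If the controls look alike:** Adjust staining and homogenization. Report intactness only if they still do not separate. Do not presume that the method transfers to other fixatives, other organisms or old archives.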